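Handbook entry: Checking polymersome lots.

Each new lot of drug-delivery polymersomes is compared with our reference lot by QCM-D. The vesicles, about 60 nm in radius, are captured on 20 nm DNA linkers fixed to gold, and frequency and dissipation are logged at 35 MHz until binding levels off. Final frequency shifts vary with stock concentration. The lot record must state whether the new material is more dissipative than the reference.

The linkers hold these vesicles clear of the gold. In that geometry |Δf| tracks coverage, but hydrodynamic coupling makes ΔD grow roughly as coverage^0.85. Doubling capture therefore lowers ΔD/|Δf| by about 10%. Linear extrapolation, appropriate for directly adsorbed particles, retains most of that bias because the ratio never measurably levels off.

1. Match buffer, linker, overtone and frequency normalization, since each affects the result.
2. Zero both channels just before capture, because offsets distort power laws.
3. Keep binding points well above noise and drift, and bin them so the plateau cannot dominate.
4. Plot ln ΔD against ln |Δf|, and confirm slopes near 0.85. If the lots' slopes differ, compare ΔD at equal |Δf| instead, since prefactors require a common exponent.
5. Calculate a = exp[mean(ln ΔD − 0.85 ln |Δf|)], which removes the dependence on loading.
6. Confirm that ΔD/|Δf|^0.85 is flat over a shared window, since a trend means loading still matters.
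7. Record a with its exponent, units and range. A larger value means more dissipation at equal frequency shift, though size must match before you infer softness.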